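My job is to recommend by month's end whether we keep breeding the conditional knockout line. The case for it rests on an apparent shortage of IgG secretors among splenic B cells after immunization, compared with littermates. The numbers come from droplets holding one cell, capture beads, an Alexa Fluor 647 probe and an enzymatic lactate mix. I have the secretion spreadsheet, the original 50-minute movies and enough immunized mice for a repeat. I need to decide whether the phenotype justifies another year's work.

My recommendation depends on whether the supposed nonsecretors still had working dye. B cells in lactate mix can destroy this fluorophore across the entire droplet, probably through oxidation. That can affect a modest minority or more than half of them. If the genotypes fade differently, I could mistake that for a secretion defect, and no cell-free standard would warn me.

I'll start with whole-droplet intensity, I, from the movies, because a bead-to-droplet ratio can look ordinary while both signals sink. For every occupied droplet, I need loss (%) = 100 × (first I − lowest subsequent I) / first I.

The essential repeat splits each genotype's cells, including the most activated, between beads and probe alone and the complete mix. I'll image every ten minutes for all 50 minutes. Occupied droplets without mix will supply my threshold, which is their median loss plus three standard deviations. It may land near 10%, but I must derive it here. I'll inspect everything above it for tracking and stitching mistakes.

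I also need to locate the cause. Empty neighbors will reveal photobleaching, while cell-free droplets with complete mix and added lactate will test the enzyme reaction. Another portion of cells gets about 10 mM N-acetylcysteine for 30 minutes, then again in complete-mix droplets. I'll check that flagging returns to baseline, but won't use those rates, since the scavenger could affect both cells and lactate chemistry.

Next I'll tabulate flagged fractions by genotype and condition, labeling their IgG unmeasurable instead of zero. Simply deleting them would enrich for low lactate release and, less certainly, high IgG output. Comparing unflagged secretor frequencies and rates with the parallel mix-free run will let me estimate that distortion.

If many droplets fade, the breeding decision rests on whether the shortage persists without mix. I won't present a fading difference as an NADPH oxidase phenotype either. That link is unproven and would need oxidase inhibitors or knockouts.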